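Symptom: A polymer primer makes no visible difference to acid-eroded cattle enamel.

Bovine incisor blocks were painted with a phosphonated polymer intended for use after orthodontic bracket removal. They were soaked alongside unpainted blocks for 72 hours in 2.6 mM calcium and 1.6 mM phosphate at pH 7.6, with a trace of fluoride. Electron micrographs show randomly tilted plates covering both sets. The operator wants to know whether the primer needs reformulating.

Change the soaking solution before changing the primer. A bath this supersaturated probably precipitates mineral spontaneously, burying any growth that the polymer directs. Trace fluoride does not ensure alignment.

Repeat with fresh painted and unpainted blocks in a slower-depositing medium, such as artificial saliva. Renew it daily for about six days, then examine cross-sections. An effective primer should give aligned crystals continuous with the enamel while unpainted blocks gain little. If the aligned layer is thin, incubate longer. This advice rests on limited in vitro work with peptides, so let the unpainted blocks show whether it holds for your system.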